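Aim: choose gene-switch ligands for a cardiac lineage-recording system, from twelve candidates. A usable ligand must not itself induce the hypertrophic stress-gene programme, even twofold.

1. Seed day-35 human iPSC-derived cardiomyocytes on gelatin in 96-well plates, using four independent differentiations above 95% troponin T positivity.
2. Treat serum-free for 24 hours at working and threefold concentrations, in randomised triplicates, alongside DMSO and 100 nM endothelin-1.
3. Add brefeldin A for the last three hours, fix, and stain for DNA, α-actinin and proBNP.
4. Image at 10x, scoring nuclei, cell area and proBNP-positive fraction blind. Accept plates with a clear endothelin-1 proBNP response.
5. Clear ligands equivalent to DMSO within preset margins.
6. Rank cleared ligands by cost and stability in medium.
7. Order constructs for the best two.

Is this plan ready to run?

Clearing a ligand here rests on a negative result, so the assay must be able to see the smallest effect you want to exclude, which is a twofold induction of stress genes.

Much of the design is sound. High cardiomyocyte purity and α-actinin staining limit confusion from other cells, serum-free treatment reduces background stimulation, and nuclear counts reveal substantial toxicity or detachment. Brefeldin A can stress cells, but the exposure is brief, shared with the controls and needed to retain proBNP. Immature cardiomyocytes express some BNP at baseline, although a clear endothelin-1 response would show that the readout is not already saturated.

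The harder problem is that the proBNP-positive fraction does not measure fold induction. It counts cells crossing a staining threshold. Cells already positive can double their output without changing the count, while cells well below threshold can double and stay negative. Endothelin-1 at 100 nM is a near-maximal stimulus that can raise BNP expression by roughly tenfold or more, so a plate could pass comfortably while being blind to a doubling. Preset equivalence margins do not solve this, because nothing links those margins to a twofold change in expression.

Cell area is unlikely to rescue the decision, since stress genes can rise without measurable growth over 24 hours. ProBNP is also only one output of the programme, and a ligand could raise other members more strongly. Nothing after step 5 would catch a false clearance before you order constructs.

I am fairly confident that the plan risks clearing a ligand that breaks your own criterion, so I would make one change. Keep imaging as the first screen, but make final clearance depend on RT-qPCR for NPPB, NPPA, ACTA1 and ANKRD1 in parallel wells without brefeldin A, at both concentrations across the four differentiations. Order constructs only for ligands whose upper confidence limit relative to DMSO is below twofold for each gene.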